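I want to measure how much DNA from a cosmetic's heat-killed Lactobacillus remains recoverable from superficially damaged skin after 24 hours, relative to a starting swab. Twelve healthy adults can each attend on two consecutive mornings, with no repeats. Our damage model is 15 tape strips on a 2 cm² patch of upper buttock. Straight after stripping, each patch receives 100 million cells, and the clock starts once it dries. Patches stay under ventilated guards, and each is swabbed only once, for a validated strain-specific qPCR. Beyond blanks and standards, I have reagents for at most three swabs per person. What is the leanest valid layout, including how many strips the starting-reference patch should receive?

A hundred million cells, each covering one or two square micrometres, make something approaching a monolayer on 2 cm². Even if swabbing and extraction recovered only 1%, you would start with about a million genome equivalents, and a further thousandfold loss should remain measurable. Sensitivity is unlikely to be limiting. Resident lactobacilli should contribute negligibly to a validated strain-specific assay, so an undosed swab from everyone would buy little.

Recovery from the surface matters more, because it enters the ratio directly. Fifteen strips remove loose outer cells and lipid, changing how the product adheres and how readily a swab lifts it. If intact skin released twice as much as stripped skin, an unstripped reference would suggest a 50% loss when nothing had disappeared. The reference therefore needs the same damage. Since stripping precedes dosing, it removes none of the applied material.

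Swabbing does remove material, so the starting and final measurements need separate patches. Both can be prepared on the first morning, with the reference taken as soon as it dries. Overnight barrier repair, shedding and DNA degradation may all reduce the later yield, but each legitimately contributes to how much remains recoverable. The guards limit rubbing by clothing. A third, intact patch would address the effect of damage, which you have not asked about, while a duplicate would add modest precision for 50% more swabs.

Use two matched patches per person, giving both 15 strips, including the starting reference, and dosing each immediately. Randomly assign one to swabbing once dry, and swab the other after 24 hours under its guard. That makes 24 swabs in total. Report the geometric mean of the twelve 24-hour-to-start ratios with its confidence interval. I am confident this is the leanest valid layout.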